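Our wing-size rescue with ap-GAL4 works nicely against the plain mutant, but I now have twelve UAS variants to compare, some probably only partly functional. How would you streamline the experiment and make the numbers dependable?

First, make your baseline the mutant carrying ap-GAL4 and UAS-GFP. The usual driver disrupts apterous and can itself affect wings, hiding or mimicking rescue, which the plain mutant doesn't control for.

1. Build one balanced mutant stock carrying the driver, and use variants in the same vector and attP site.
2. Run three independent vials per variant at 25°C with 30 to 50 larvae each. Include the baseline, full-length rescue and driver in wild type in every batch. Add plain mutants once to measure the driver's effect.
3. Measure one wing from 10 to 15 females per vial, blinded, with a Fiji macro. Score curling separately, since dorsal expression can cup wings.
4. Report percentage rescue, 100 × (variant − baseline)/(wild type − baseline), with confidence intervals, treating vials as replicates.

Before calling a variant partly functional, check its protein level in wing discs.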